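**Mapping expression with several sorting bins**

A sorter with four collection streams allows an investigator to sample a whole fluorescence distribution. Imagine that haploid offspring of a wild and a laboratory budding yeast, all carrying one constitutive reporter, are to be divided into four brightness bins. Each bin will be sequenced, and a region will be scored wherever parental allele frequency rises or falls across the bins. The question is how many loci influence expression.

A count taken after one meiosis mistakes inherited blocks for individual loci. Every bin receives linked alleles together, however finely the cells are divided. In yeast reporter mapping, three meioses disclose considerably more loci than one, and further sorting does not catch up. Intermate and sporulate the progeny twice more, without selection, before binning. Since laboratories differ in their results, bin one-meiosis progeny too, expecting fewer peaks at an equal false discovery rate. Report the peaks as detected regions, and retain the three-meiosis design when it clearly wins that comparison.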